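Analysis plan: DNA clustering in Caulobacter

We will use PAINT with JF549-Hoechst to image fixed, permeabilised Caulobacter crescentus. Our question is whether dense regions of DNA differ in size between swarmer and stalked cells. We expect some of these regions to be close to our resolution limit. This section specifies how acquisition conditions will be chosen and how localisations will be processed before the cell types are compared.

Accepting PBS by habit could cost us precision and broaden small clusters. In fixed E. coli, this probe is brighter in Tris with cysteamine (MEA), with similar binding times and an uncertainty reduction of less than a third. Because our organism differs, we will check for that benefit first.

We will prepare fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, setting the pH to 8.0 after MEA addition. The same cells will be recorded in this solution and in PBS at identical settings, in varied order, with at least three washes at each exchange.

The outcomes will be photons per frame, nearest-neighbour precision calculated before merging, and event duration. We will attribute any difference to the formulation as a whole, since pH, salt and buffer species change along with the thiol. No photoactivatable proteins are involved, so we have no need to exclude thiols.

Provided brightness and precision improve with comparable durations, both cell types will be imaged in the complete recipe, and clusters will be measured from merged localisations.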